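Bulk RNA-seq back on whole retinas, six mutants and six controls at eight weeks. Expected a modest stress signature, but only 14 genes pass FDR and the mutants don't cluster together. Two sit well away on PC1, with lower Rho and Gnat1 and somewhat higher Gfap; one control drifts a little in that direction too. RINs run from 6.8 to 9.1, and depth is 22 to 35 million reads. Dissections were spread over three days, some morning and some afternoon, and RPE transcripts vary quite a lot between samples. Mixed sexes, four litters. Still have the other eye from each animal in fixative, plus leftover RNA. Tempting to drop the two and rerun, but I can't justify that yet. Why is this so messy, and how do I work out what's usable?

My best bet is that those two mutants have more advanced degeneration, with collection differences adding noise. Lower rod transcripts with higher Gfap fits photoreceptor loss, though the drifting control could mean light exposure or handling contributes.

1. Section all twelve fellow eyes through the optic nerve, measure outer nuclear layer thickness blind, and stain for GFAP. Thinning that tracks PC1 supports real biology. If so, check rack position and, by litter, rd1, rd8 and Rpe65 Leu450Met. If the layer is nearly gone in those two, especially in an rd6 line, also sequence Pde6b exon 13 for rd10, which rd1 assays miss.
2. Plot the leading PCs against RIN, gene body coverage, day, time, sex, litter and RPE score (Rpe65, Ttr). Normal histology with high RPE suggests dissection carryover, while 3' bias suggests degradation. Your depth is fine.
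3. Confirm identities from the mutation in the reads, Xist and Ddx3y. Use leftover RNA for qPCR of Rho, Gfap and Edn2, where disagreement would point to a library problem.
4. Refit in DESeq2 with genotype and at most two covariates, or one or two RUVSeq factors. Don't adjust away PC1 if it reflects disease. Ranked gene set testing may reveal a modest stress signature.

Exclude samples only for an independent failure, applying the same rule to all twelve, and report results with and without the two. If collection is confounded with genotype, repeat with sex-balanced littermates in one two-hour window.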